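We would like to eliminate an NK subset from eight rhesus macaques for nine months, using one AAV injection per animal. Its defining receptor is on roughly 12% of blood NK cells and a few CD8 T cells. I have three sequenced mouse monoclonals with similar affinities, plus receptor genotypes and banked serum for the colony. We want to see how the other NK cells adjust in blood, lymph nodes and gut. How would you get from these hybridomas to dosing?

Lasting depletion arises when transduced muscle secretes antibody faster than the animal clears it, and anti-drug antibodies (ADA) can upset that balance. They often do with HIV broadly neutralizing antibodies, but those carry heavy somatic mutation, which correlates with ADA. Mouse variable domains need not share their fate. Since grafting risks affinity and immunosuppressants would alter your NK cells, I would pilot a plain chimera with neither.

1. Favor the clone nearest its own germline, and leave its variable domains alone.
2. Join them to rhesus constant regions, using IgG1 with LS substitutions for longer half-life and a C-terminal heavy-chain tag.
3. Use a CMV enhancer/chicken beta-actin promoter and link the chains with furin-P2A. Add three miR-142 target sites to the 3′ untranslated region to reduce expression in antigen-presenting cells.
4. Test native and codon-optimized versions of each chain, take the best-expressing pair, and recheck binding.
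5. Choose AAV9-seronegative animals whose receptor allotypes all bind.
6. Divide 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites.
7. Track serum antibody, ADA and targets, including the receptor-positive CD8 T cells, which you may also lose. Stain for the tag, because survivors with masked receptors should be tag-positive.

If it works, expect blood targets to nearly vanish within a couple of weeks, with somewhat less complete loss in tissues. Antibody should crest at about a month and a half, then settle at tens of µg/mL with wide variation. A few µg/mL can suffice. Sit tight through a modest ADA bump near the crest. Grafting or immunosuppression becomes worth considering when ADA keeps rising, antibody crashes and the subset comes back.

The evidence is slim, the reason the design works is unsettled, and SIV infection may have contributed to its durability. Follow uninfected pilot animals for all nine months before dosing the rest.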